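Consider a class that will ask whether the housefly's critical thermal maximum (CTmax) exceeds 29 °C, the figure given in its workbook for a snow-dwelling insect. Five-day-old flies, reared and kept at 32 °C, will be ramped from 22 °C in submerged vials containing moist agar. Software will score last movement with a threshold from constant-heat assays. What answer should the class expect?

Drying out is the familiar concern in a long ramp, but the agar keeps the vials humid.

Less obviously, a noise limit set in one procedure is being trusted in another. If the second is noisier, spurious signals can prolong the record after real activity ends. In a warming bath this probably explains why automated CTmax can come out high, even from software that scores constant-heat knockdown early.

The class's figure may well be inflated. To change the answer, however, the error would have to lift a true value from below 29 °C to above it. These flies already walk and feed at 32 °C, so their true limit lies above the benchmark.

The class should expect a clear yes. It can run the ramp with the existing threshold and report that the housefly has the higher limit.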